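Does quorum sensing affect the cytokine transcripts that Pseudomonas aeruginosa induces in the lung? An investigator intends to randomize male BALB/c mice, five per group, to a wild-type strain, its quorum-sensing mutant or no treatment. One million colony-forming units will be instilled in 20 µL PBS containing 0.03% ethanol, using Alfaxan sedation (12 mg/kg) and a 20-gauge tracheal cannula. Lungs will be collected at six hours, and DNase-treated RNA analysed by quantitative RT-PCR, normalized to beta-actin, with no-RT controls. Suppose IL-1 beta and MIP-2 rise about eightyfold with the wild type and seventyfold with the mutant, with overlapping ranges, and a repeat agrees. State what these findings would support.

The findings would support the conclusion that the quorum-sensing system disabled in this mutant is not required for strong early induction of IL-1 beta and MIP-2 transcripts in the mouse lung, at this dose and at six hours.

Eightyfold and seventyfold differ by a factor of about 1.14, or roughly 0.2 of a PCR cycle. That is well within ordinary variation between mice, as the overlapping ranges suggest. Five animals per group cannot exclude a modest effect, but agreement in a repeat makes a large one unlikely.

Because the controls are untreated, one might wonder whether sedation, cannulation or the vehicle caused the rise. To hide a real difference between strains, the procedure would have to produce much of the response itself. The ethanol amounts to only about 6 nL, and a careful 20 µL instillation should cause little inflammation beside that from a million bacteria. Both infected groups also receive identical handling, so the comparison stands.

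The result makes biological sense. The mutant still carries lipopolysaccharide, flagellin and other components that macrophages and airway cells detect rapidly through innate receptors, switching on both genes without any need for quorum-regulated products. DNase treatment and no-RT controls guard against genomic DNA contributing to the signal.

The two strains therefore provoke essentially the same early response in these two transcripts.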